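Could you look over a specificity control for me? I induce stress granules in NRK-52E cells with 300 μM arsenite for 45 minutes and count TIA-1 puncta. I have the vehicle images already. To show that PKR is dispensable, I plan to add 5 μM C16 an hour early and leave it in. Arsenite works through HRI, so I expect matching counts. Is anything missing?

Most people would first compare the two counts and read any drop as PKR involvement. However, this C16 schedule can leave almost no granules while eIF2α stays fully phosphorylated, so knowing that arsenite uses HRI does not predict the outcome. C16 shares with actinomycin D the ability to drive HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble.

Your key addition is a HuR stain on vehicle and C16 coverslips, each with and without arsenite. Divide each cell's mean nuclear signal by its mean cytoplasmic signal. Values below the matched vehicle indicate relocation.

Switch your granule marker to endogenous YB-1, since the TIA-1 background will shift, and blot parallel wells for phospho-eIF2α. If phosphorylation holds while granules disappear, the block is downstream or parallel.

To answer your PKR question, knock it down, or find a dose and timing that inhibit it without moving HuR. Lower doses need their own check. Treat HuR as a warning sign, since the evidence is a correlation in one cell line.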